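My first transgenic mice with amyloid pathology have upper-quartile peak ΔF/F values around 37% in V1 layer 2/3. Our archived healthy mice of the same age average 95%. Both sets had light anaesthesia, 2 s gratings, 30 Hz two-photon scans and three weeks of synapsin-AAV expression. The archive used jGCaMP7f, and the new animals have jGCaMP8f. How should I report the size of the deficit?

Reporting a 60% deficit would blame the disease for a drop that the sensor alone could explain. With gratings at 30 Hz, jGCaMP8f yields roughly 0.4 times the jGCaMP7f peak, even though its single-spike response is larger. Brief peaks fall between frames, and bursts probably build up less signal.

Rescale the archive: 95% × 0.4 = 38%, almost exactly your value. That estimate is approximate, so image healthy littermates with jGCaMP8f, using identical stimuli, frame rate and analysis. Claim a deficit only if per-animal scores differ from those controls.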